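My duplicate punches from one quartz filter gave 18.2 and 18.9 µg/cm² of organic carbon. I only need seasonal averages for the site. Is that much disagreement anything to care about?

No, that's good agreement. The punches differ by 0.7 µg/cm², or about 4% of their mean, and duplicates at this loading commonly differ by 5 to 10% through ordinary analyser precision and slight unevenness in the deposit. Use the mean, 18.55 µg/cm², count it as one sample, and carry on.

Random scatter of this size largely cancels in a seasonal average. Day-to-day changes in the air will be far bigger, so your uncertainty will depend mostly on how many days you sampled and how well they represent the season.

For the remaining filters, single punches with a duplicate on about one in ten is plenty, and those pairs will give you a precision figure for your methods section. I'd only run a third punch if a pair at a similar loading differed by more than about 10 to 15%. Do subtract your field blanks, since quartz picks up organic vapours and that bias won't average out.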